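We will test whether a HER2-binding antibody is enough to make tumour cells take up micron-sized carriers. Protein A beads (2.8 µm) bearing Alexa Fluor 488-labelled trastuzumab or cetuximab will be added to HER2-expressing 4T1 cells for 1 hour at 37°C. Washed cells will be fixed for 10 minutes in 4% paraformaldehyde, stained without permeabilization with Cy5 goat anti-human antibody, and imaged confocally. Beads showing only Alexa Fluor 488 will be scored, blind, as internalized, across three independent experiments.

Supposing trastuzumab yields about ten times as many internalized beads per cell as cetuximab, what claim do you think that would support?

That result would support the claim that a trastuzumab coating is sufficient to promote uptake of 2.8 µm beads by HER2-expressing 4T1 cells, giving about ten times the internalization of a control antibody within one hour.

Cetuximab is a well-matched control. Both antibodies have a human IgG1 Fc, bind Protein A in the same way and are recognized by the anti-human secondary. Cetuximab targets human EGFR and does not appreciably bind the mouse receptor, so on these cells it measures background uptake of an antibody-coated bead. Effects of bead size, settling and Fc are shared, leaving HER2 recognition as the natural explanation for the difference.

The point that most needs weighing is whether a bead lacking Cy5 is really inside. A surface bead could be miscounted if contact with the cell shielded it from the secondary antibody. However, a bead this large exposes a broad surface unless it is almost completely wrapped, and partial engulfment should leave a Cy5-positive cap that confocal imaging can resolve. Simple attachment would therefore not produce a tenfold excess of beads with only Alexa Fluor 488. Any slight membrane leakiness after paraformaldehyde would let the secondary reach internal beads, lowering the counts in both groups. Blind scoring and three independent experiments further support the comparison.

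Internalized beads per cell reflects the whole process of capture and engulfment, which is the appropriate measure for asking whether the antibody gets carriers into cells. The authors should report that value for each experiment, with the fold difference, and can conclude that HER2-directed antibody coating drives uptake of micron-sized carriers in this tumour cell model without any additional uptake ligand.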